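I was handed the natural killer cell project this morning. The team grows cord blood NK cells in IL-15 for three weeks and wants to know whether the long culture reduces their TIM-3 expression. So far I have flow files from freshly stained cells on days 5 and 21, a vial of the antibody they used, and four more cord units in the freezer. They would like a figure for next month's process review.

I need a total TIM-3 measurement beside every surface measurement. The existing files show only what antibody could reach on intact cells. Cultured CD8+ effectors can lose surface TIM-3 while building up a larger store inside, and if NK cells do likewise, my figure could point the wrong way. The evidence is slim even for T cells, so I have to test the possibility here.

I'll start new cultures and save whole-cell lysate at both harvests. The remaining cells will get a fixable viability dye, CD56 and CD3, and then be split in half. Both halves get saturating anti-TIM-3 for 30 minutes on ice, a wash, about 15 minutes in 2% paraformaldehyde, and another wash. I'll begin with 0.1% Triton for five minutes to open the membranes, after checking that the epitope and dyes tolerate it.

Following a serum block, one half gets the same conjugate for another 30 minutes, and the other sits in buffer. I'll wash twice and acquire. Processing them alike keeps fixation from masquerading as a difference between them.

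Each needs a matching fluorescence-minus-one control. Those won't reveal antibody sticking inside permeabilized cells, so I'll also titrate the second stain against TIM-3-negative cells.

Median minus background gives me S for the buffer half and T for the restained half. For each cord, I'll plot S(day 21)/S(day 5) next to T(day 21)/T(day 5). If both are below one, expression really has dropped. If S falls while T holds or rises, the protein has probably shifted inward. I'll treat S/T as a relative index only, since fixation alters binding.

Finally, I'll blot the lysates to confirm T, and rely on the blot if permeabilized staining fails. Confocal images can confirm location, with qPCR as supporting evidence. Whatever I find, a dim surface won't justify calling TIM-3 inactive.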